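A hasty observer, seeing plant leaf hairs stay pale after five minutes in a pectin dye, would say that they had lost their pectin. Yet gently isolated hairs color well after an hour, and battered ones within minutes. An intact wall probably just slows the dye. In general, a missing response says little about a target until we know that the probe has arrived.

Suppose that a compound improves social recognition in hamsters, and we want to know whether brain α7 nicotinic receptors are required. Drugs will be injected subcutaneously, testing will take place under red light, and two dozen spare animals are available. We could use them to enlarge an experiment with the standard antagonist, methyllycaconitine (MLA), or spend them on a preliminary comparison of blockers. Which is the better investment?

An injected blocker is another probe whose arrival is easily taken for granted. The receptors are its pectin, and the tight lining of the brain's vessels is its wall. If little crosses, the compound will go on working, and even a large experiment will wrongly suggest that α7 is unnecessary.

In mice, systemic MLA at 10 mg/kg may leave about five-sixths of brain α7 receptors free, so failure to block is inconclusive. Laboratories report conflicting results, and hamsters need their own check.

Choose the comparison, and judge it by brain occupancy. Unlike a dye bath, an injection fades, so simply waiting longer may not help. Include NS-6740, which can occupy about 98% in mice at 10 mg/kg. With about four hamsters per dose, match the behavioral timing and measure specific α7 radioligand binding in forebrain. Percent occupancy is 100 × (1 − treated/vehicle). Take forward a nearly saturating treatment that alone leaves recognition and exploration unchanged.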